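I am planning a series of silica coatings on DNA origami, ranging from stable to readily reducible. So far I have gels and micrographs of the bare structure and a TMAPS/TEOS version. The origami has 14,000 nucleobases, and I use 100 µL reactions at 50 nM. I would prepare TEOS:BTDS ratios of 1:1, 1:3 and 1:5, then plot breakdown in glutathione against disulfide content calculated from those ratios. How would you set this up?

Build the experiment around a TEOS-free sample, because all three blends could behave like ordinary silica. The likely reason is that TEOS reacts sooner and encases the origami in a network with no disulfides to cut. Your calculated axis would then say little about the actual coatings, so label it as feed ratio.

Multiply concentration, volume and nucleobase count to get 70 nmol of bases per reaction. Prime with 420 nmol of TMAPS, a sixfold excess. Follow with 8.75 µmol of neat BTDS, a 125-fold excess, and rotate for four days. A few hours will not give protection with this slower precursor.

Next, expose half of each preparation to fresh 10 mM glutathione for three hours. Wash both halves and give them at least three hours in magnesium-free Tris-acetate-EDTA, beside your bare and TEOS versions. On a gel, a degradable preparation survives only when unreduced. If neither BTDS half survives, use more precursor for longer.

Few ratios have been examined and laboratories disagree, so test each blend this way before calling it intermediate.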